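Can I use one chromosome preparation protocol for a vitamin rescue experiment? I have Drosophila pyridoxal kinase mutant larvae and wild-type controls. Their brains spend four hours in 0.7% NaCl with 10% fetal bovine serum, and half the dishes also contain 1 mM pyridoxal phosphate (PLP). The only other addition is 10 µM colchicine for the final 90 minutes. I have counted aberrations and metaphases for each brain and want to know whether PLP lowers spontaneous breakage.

**Best answer:** Yes, your protocol suits all four groups, and you can analyze the counts you have.

Equal colchicine exposure becomes a concern when these mutant brains are incubated with 1% glucose. Roughly two in five of their dividing cells then keep a spindle, which may leave fewer metaphases to score. In that setting, you would include 1.7 mM tyrosine in every dish from the outset to remove about half of the resistance.

Your medium has no added sugar. Mutant cells lose their spindles under those conditions just as wild-type cells do, so tyrosine is unnecessary.

For each brain, divide the number of aberrations by the number of metaphases and multiply by 100. Try to reach 800 metaphases per group, drawn from eight or more brains. Then compare mutants with and without PLP, treating brains as the replicates, and use the wild-type groups to judge how close any rescue comes to background. A lower frequency with PLP can be read in the usual way, as suppression of breakage.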